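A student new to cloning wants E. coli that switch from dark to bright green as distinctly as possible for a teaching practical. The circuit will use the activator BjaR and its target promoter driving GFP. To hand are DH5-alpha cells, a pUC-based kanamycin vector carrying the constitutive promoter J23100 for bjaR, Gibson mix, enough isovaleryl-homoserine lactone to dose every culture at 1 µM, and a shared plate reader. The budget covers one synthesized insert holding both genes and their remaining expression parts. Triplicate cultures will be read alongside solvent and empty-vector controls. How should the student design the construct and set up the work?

A distinct switch depends mostly on how dark the uninduced cells stay. Brightness should be easy to achieve, since BjaR is very sensitive to its signal and 1 µM is likely to saturate it. DH5-alpha makes no acyl-homoserine lactones, so self-induction is unlikely. Solvent effects and the medium's own fluorescence are covered by the planned controls.

The pUC vector carries the circuit, but it also multiplies it to hundreds of copies, and J23100 is a strong promoter. With a strong ribosome binding site as well, BjaR could become abundant enough to burden the cells and activate its target without signal. How much unliganded BjaR does this is uncertain, but the risk is a culture that is already green before dosing. The ample inducer means that little should be lost by making less activator, and the ribosome binding site is the part still open to choice. J23100 can also send transcription beyond bjaR into GFP, producing background regardless of regulation. A degradation tag on GFP would lower background, but would sacrifice the brightness a classroom needs.

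The student should order one insert with a weak ribosome binding site, such as B0033, ahead of bjaR, and a strong double terminator, such as B0015, after it. These should be followed by the BjaR target promoter, a strong site such as B0034, untagged superfolder GFP and a different terminator. Overlaps of about 30 bases will let Gibson assembly place the insert directly after J23100. After selection on kanamycin and sequence confirmation, three colonies should be grown, diluted and split in early exponential growth between 1 µM inducer and solvent, alongside the empty vector. Fluorescence and optical density can then be read at about five hours and the next morning, using fixed gain, and the practical scheduled for whichever time gives the larger induced-to-uninduced ratio after background subtraction and correction for density.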